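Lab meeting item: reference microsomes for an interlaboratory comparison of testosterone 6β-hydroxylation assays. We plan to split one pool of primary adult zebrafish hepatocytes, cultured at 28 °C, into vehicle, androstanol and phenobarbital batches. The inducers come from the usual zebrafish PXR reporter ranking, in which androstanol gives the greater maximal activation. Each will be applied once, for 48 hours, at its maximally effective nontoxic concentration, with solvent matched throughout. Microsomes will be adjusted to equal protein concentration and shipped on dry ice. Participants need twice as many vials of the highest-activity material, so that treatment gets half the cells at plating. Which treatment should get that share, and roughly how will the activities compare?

We need the most CYP3A activity per milligram after 48 hours, whereas the reporter ranking tells us how strongly each compound activates PXR while it is present. Could either act through another receptor? Androstanol suppresses mouse CAR and phenobarbital activates it, but zebrafish lack CAR, so we can cross that off. Matched solvent and nontoxic doses take care of vehicle effects and cell loss.

Now we follow each compound through the culture. Androstanol is also a hydroxysteroid substrate, and we are giving it once, presumably at micromolar levels, to cells equipped to glucuronidate, sulfate and oxidize steroids. Typical reporter lines have little of that capacity, and 28 °C won't protect it, since that is normal for zebrafish enzymes. If it disappears early, CYP3A message and then protein can fall before harvest. Even a dose optimized in hepatocytes can compensate only as far as solubility and toxicity allow. Phenobarbital is slowly metabolized and usually applied at hundreds of micromolar or more, so its weaker stimulus should last the full two days.

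What if androstanol does persist? Being lipophilic, some could travel with the microsomal membranes and compete with testosterone. Washing and assay dilution would reduce that, but any effect again counts against androstanol, while phenobarbital washes out more readily. Equalizing protein corrects neither problem.

So we expect phenobarbital to give the highest activity, with androstanol between it and vehicle, possibly close to vehicle. Something like twofold over vehicle for phenobarbital is only a guess, since fish CYP3A induction is often modest. The order itself rests on rapid androstanol clearance, which we have inferred from its chemistry.

Following the reporter ranking therefore carries the greater risk of making the double batch from weaker material. We give phenobarbital half the cells and the others a quarter each, confirming the order in a small 48-hour run at the production cell density and medium volume before committing the pool.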